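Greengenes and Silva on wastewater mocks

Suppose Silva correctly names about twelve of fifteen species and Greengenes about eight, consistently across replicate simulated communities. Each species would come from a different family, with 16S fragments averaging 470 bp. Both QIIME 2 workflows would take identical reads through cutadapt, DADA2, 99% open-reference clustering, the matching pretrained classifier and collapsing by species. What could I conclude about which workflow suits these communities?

Let's put the two scores side by side. Twelve of fifteen is 80% and eight of fifteen is about 53%, so we have a gap of four species. The reads, trimming and denoising are shared, so any loss at those stages affects both workflows equally. The difference has to arise where the references enter, at clustering and classification.

Could clustering merge species before we name them? At 99% identity, a 470 bp fragment can differ from its centroid by four or five bases, so two members of a cluster could be at most about ten bases apart. Species from different families typically differ by very roughly 8 to 15% or more, or some 40 to 70 bases. That is several times what a cluster can span. We may merge slightly different 16S copies from one organism, but collapsing by species would largely do that anyway.

Could clustering shift a name instead? If the representative sequence differs from a variant by a few bases, it could tip a call towards a close relative in the database. To erase our gap, that would have to happen to about four species, consistently in Silva's favour. Error-corrected reads from well-separated species give little reason to expect this, and clustering is in any case part of each workflow we are judging. What more plausibly runs out is species-level information. Some relatives are identical over 470 bp, and many entries in the older Greengenes releases have no species label, which could readily leave calls at genus level.

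We can therefore conclude that the Silva workflow suits these communities better for species identification, recovering about 80% against 53%, or roughly 27 percentage points more. That result belongs to these database versions, classifiers and this 16S region. Separating close relatives in real wastewater would be a further question, but for these mocks we should choose Silva.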